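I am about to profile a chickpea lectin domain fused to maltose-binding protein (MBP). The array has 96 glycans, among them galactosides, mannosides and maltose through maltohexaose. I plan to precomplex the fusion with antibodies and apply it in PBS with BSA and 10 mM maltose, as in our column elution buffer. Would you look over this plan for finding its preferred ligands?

MBP binds printed maltotriose and longer maltodextrins more tightly than maltose, so even 10 mM maltose can leave tag signals that resemble lectin hits. Replace it with maltotriose, which binds about sixfold more tightly. Use 10 mM for a 15-minute preincubation and throughout binding, then 1 mM in every wash. The wash concentration is less certain, so verify that matched MBP alone binds those spots without competitor and loses them with it. Maltotriose may also mask real α-glucan recognition, which you would need to test with the tag changed or removed.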